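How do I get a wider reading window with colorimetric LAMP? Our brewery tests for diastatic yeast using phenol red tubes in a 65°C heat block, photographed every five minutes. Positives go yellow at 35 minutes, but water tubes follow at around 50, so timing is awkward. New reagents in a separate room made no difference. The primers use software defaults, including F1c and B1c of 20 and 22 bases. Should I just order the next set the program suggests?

The next set will follow the same length defaults, so I would first try your present set with much shorter F1c and B1c segments. That often speeds up LAMP or quiets the blanks, and your dye follows the same amplification that a fluorometer would. These segments fold back within one strand, which probably explains why they work with calculated Tm values far below the block temperature.

Order four FIP/BIP pairs, deleting from both primers' 5′ ends until the segments are around 17 bases (57°C), 15-16 (52°C), 14 (47°C) and 12 (40°C). Those temperatures refer to the segment alone. Leave F2, B2 and the other primers unchanged, and check for dimers.

Photograph replicate positives and water tubes for 90 minutes. Judge each pair by its worst water tube: still pink is best, followed by slightly orange at the end, yellow after 45 minutes, and yellow earlier. Take the fastest of the cleanest group. If none stays clean, switch sites.

Your mix may shift these tentative ranges, so finish with about 20 negatives and yeast dilutions in beer.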